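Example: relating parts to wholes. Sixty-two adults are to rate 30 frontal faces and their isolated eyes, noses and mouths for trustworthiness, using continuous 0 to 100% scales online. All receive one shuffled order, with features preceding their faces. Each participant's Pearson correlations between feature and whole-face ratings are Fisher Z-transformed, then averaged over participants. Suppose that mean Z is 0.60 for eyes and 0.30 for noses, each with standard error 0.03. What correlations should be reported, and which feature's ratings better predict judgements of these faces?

Let's sit in the participant's chair. We see a pair of eyes, form an impression, move the slider and go on to someone's nose or mouth. Some time later, a whole face appears containing a feature we have already rated. Over 120 judgements at a few seconds each, we spend roughly ten minutes, so we are probably still attentive and giving first impressions at the end.

Suppose we habitually push the slider to its ends. Could that create the correlations? Each correlation is calculated within our own ratings, across 30 faces, and stretching or shifting those ratings leaves Pearson's r unchanged. Using only the endpoints discards some detail, which usually weakens a correlation, but it doesn't tell us which faces to put at which end. We also bring the same habit to eyes and noses, so it is a poor explanation for their difference.

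Now suppose each impression lingers into the next trial. Everyone sees the same order, so that carryover won't average away across people. But to produce this gap, it would have to push eyes and their matching faces strongly in the same direction while sparing noses. With shuffled items and different neighbours at each appearance, we would expect only a small chance contribution.

So we can transform back using r = tanh(Z). We report about 0.54 for eyes, with a 95% interval of 0.49 to 0.58, and about 0.29 for noses, with an interval of 0.24 to 0.34. The Z difference is 0.30, and its standard error cannot exceed 0.06 however the paired estimates covary, so it is at least five standard errors. Both features predict the whole-face trustworthiness judgements, and for these 30 faces the eye ratings predict them better.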